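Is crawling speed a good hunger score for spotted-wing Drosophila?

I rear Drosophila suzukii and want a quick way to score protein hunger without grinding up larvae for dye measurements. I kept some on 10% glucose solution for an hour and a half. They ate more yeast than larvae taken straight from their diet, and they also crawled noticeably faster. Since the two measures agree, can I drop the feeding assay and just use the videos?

Larvae on concentrated sugar can run short of water and protein at once, so your two measures may be following different needs. Your glucose is 100 g/L divided by 180 g/mol, or 0.56 M, close to the 0.58 M of 20% sucrose. In D. melanogaster, 90 minutes on that sucrose roughly doubles drinking, and a quarter of an hour on water returns crawling to about normal with no protein given. Your videos could be scoring thirst.

That may not carry over to your species and sugar, so check it. Split the glucose-treated larvae, moving half to plain water for 15 minutes and leaving half where they are. Measure speed, drinking and yeast intake in samples from both halves and from fed controls. Rinse everyone quickly and identically, because a soak is itself a water treatment.

If water removes the extra speed, you cannot use speed as your hunger score. Any leftover difference may be nutritional. Keep the yeast assay, and validate it separately by checking that supplying protein brings intake down.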